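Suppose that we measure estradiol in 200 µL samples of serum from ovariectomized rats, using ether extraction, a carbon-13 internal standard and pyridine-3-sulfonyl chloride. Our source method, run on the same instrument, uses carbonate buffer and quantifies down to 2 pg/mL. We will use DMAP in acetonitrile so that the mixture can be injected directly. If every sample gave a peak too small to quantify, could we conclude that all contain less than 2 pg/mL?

The limit belongs to one procedure, and is being applied to another in which a reaction component has been replaced. A replacement may have an excellent reputation and still not do everything the original did. If less product forms, more analyte is needed to rise above the noise.

Here DMAP, the textbook acyl-transfer catalyst, replaces carbonate. With this reagent it gives only about 40% as much estradiol derivative, although that figure rests on one laboratory's work. The cause is unsettled, but DMAP may be too weak a base to deprotonate the phenol adequately. At constant noise the limit becomes about 5 pg/mL, so a serum containing 4 pg/mL would be wrongly reported as below 2. The internal standard cannot restore the missing signal, and the conclusion does not follow.

For salt-free sulfonylation, use quinuclidine in acetonitrile, which matches carbonate. DMAP's success with an activated aryl fluoride is no guide, because the base must suit each reagent. Supply enough quinuclidine free base to neutralize the HCl released, and try 60 °C for 15 minutes, a dansylation condition that needs confirming here. Compare absolute product areas with a carbonate benchmark, desalting both identically, and aim for about 100%. Then establish the limit in serum before reporting any sample as below it.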